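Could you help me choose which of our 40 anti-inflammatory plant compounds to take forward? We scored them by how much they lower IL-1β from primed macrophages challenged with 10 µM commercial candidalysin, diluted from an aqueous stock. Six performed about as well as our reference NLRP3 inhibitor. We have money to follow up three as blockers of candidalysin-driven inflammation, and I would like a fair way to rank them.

Rescreen with candidalysin dissolved from dry powder in neat DMSO before ranking anything. Aqueous stocks can consist largely of microparticles, which understate potency and can stimulate NLRP3, so your hits may merely suppress a response to particles.

1. Prepare a 1 mM stock and titrate from about 1 µM downward, holding total DMSO at 1% throughout.
2. Verify microscopically that working dilutions lack microparticles.
3. Run your reference inhibitor against both stocks, because not every laboratory sees this difference.
4. Rescore all 40 at a submaximal dose of dissolved peptide, and rank on those values.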